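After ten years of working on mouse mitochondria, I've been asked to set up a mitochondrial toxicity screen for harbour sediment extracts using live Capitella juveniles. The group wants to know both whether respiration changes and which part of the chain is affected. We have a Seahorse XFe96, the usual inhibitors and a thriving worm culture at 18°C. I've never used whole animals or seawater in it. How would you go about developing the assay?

I'd build two stages, using live worms to detect respiratory changes and isolated mitochondria to locate them. Uptake barriers and movement make inhibitor responses in whole animals too ambiguous to identify a complex.

Tackle temperature first, because the XFe96 heats but cannot cool. Ask Agilent whether yours can hold 18°C in a cooled room. Otherwise, acclimate worms to the lowest stable temperature they tolerate, or use an optode microplate in an incubator. Use filtered artificial seawater, and report rates relative to controls, since salinity and temperature alter oxygen solubility. Ignore the acidification data.

Start with 1, 3, 5 and 10 size-matched juveniles per well, rinsed and cleared of gut contents overnight. Try two minutes each of mixing and measuring, with a short wait between, and choose a loading where rate scales with number and oxygen recovers between cycles. Photograph the wells to check position and normalise to body area.

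Next, titrate FCCP over roughly 1 to 30 µM and azide over 1 to 50 mM in separate wells, allowing plateaus to develop. FCCP is weaker at seawater pH, and oligomycin may penetrate too slowly to be useful. Unlike mice, many annelids have an alternative oxidase (AOX) that bypasses III and IV, so a complex IV blocker could go unnoticed or even raise uptake like an uncoupler. The AOX inhibitor salicylhydroxamic acid (SHAM) can also stimulate on its own, so judge the bypass by what SHAM removes with IV blocked. Stimulation isn't universal, so check your worms with azide and SHAM (0.1 to 5 mM), separately and together.

For screening, record five baseline cycles, inject extract and follow for two hours, with five dilutions and eight wells each. Keep DMSO constant, ideally at 0.1%, and include extraction blanks, reference sediment and extract without worms. Check movement and survival afterwards, since narcosis also lowers respiration. Remove elemental sulfur from extracts with activated copper, as it can dominate their toxicity.

Take hits into your familiar electron flow assay, with pyruvate, malate and FCCP, followed by rotenone, succinate, antimycin A and ascorbate/TMPD. Rescue by succinate suggests complex I, rescue only by TMPD suggests III, and no rescue suggests IV, while selective loss of succinate respiration suggests II. Add a coupled assay for uncouplers and ATP synthase inhibitors. I'd start with mouse mitochondria, then confirm key hits in Capitella preparations, with and without SHAM.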